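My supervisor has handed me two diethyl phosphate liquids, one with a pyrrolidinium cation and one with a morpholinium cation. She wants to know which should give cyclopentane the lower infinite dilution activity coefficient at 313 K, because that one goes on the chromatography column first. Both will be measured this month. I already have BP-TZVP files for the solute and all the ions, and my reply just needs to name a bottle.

Would the level change my answer? It would if she needed magnitudes. For hydrocarbons in these liquids, cheap BP-SVP-AM1 is typically nearest though low, BP-TZVP undershoots more, and BP-TZVPD-FINE, the best for alcohols, ketones and ethers, overshoots alkanes around tenfold. I would then compare all three by family.

But she needs only the direction of the cation effect, which tends to survive those biases. I will run both liquids identically at BP-TZVP and name the lower one. Other labs' findings vary, so I will confirm the direction against this month's measurements.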